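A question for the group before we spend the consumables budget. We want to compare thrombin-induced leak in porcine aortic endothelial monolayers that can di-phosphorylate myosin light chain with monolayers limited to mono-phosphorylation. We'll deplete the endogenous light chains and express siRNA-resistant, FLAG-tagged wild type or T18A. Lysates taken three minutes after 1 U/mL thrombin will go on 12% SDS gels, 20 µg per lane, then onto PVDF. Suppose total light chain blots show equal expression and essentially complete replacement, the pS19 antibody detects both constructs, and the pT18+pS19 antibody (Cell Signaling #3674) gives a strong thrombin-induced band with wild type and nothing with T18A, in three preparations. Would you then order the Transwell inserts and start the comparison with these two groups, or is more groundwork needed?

The blank T18A lane could be uninformative, since the mutation destroys part of the antibody's epitope. However, alanine cannot be phosphorylated, so loss of the T18/S19 doubly phosphorylated form follows from the construct itself. The real route back to that form is surviving endogenous light chain, which retains the epitope. Both the total blot and the absence of any diphosphorylated band in the mutant cells argue against it.

Failed stimulation, poor transfer or a badly chosen time point could also produce a blank, but the strong induced wild-type band in three preparations makes these unlikely. Equal expression removes a dosage explanation, and the same band shows that the FLAG tag permits phosphorylation. A more damaging possibility is that T18A also prevents phosphorylation at S19, turning the experiment into a comparison of active with inactive myosin. The pS19 signal on the mutant answers that directly.

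Phosphorylation at other sites, such as S1, S2 or T9, remains possible, but those sites are present in both constructs and are not the activating pair under test. A Phos-tag gel would give the fraction in each state. That would matter for a quantitative claim about how much diphosphorylation produces how much leak, but it would not change which two groups are needed to ask whether the capacity for it matters.

What the blots cannot show is whether both monolayers form comparable resting barriers. If one started out leakier, its thrombin response could look smaller simply because of the baseline. Nothing given suggests this, and it is best measured in the inserts themselves.

The stated results would justify the two groups with high confidence. Order the Transwells and start the comparison, including vehicle-treated inserts for each construct so that thrombin-induced leak is read against its own baseline.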